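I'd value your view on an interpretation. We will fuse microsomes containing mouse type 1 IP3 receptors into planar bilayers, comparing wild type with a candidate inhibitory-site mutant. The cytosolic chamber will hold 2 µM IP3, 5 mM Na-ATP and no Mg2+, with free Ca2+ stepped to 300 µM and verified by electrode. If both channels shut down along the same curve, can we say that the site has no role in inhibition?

Most reviewers would ask whether the Ca2+ concentrations are real, but your electrode answers that. I am more concerned that the whole comparison sits at the top of another modulator's range. When one input is saturated, its influence can cover for a fault in the response to another, so agreement there says little about ordinary conditions.

Your saturated input is free ATP, at roughly thirty times the type 1 EC50. Any error would run towards making the mutant look normal, and you would acquit the site wrongly.

In patches of the human receptor, 5 mM Mg-free ATP can erase an inhibition defect that is evident at 100 µM, whether IP3 is 1 or 10 µM. The reason is unsettled, and mouse channels in bilayers need their own check. Matching curves would therefore support only "no difference detected at saturating ATP".

Make your main comparison at 100 µM ATP and 1 µM IP3, with a chelator and fresh electrode readings. The curve will probably move rightward, so sample 30, 100 and 300 µM Ca2+, going higher if wild type hasn't declined. Keep the 5 mM series alongside to test for ATP dependence.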